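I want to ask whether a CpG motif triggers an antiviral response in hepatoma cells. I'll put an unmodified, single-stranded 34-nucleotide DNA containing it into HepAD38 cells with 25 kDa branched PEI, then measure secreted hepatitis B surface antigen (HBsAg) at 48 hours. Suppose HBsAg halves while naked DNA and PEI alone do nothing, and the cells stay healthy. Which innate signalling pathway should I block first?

Hold off on inhibitors, because that pattern needs no motif. Branched PEI with unmodified, non-targeting DNA of 30–40 nucleotides leaves HepAD38 cells healthy and removes about half the HBsAg signal, while the separate ingredients have no effect.

Move to One-step DNA Transfecter or X-tremeGENE 9. Make a non-targeting, unmodified 34-nucleotide single strand that lacks the motif, and apply it at an identical dose and carrier ratio. At 48 hours, compare that control with carrier alone to detect any general suppression, then compare the CpG strand with the control to assess the motif. If your project requires PEI, try the motif-free PEI complex first as the baseline, making the same two comparisons.

Is this sure to work? You can rely on those two carriers to deliver non-targeting single strands to these cells without lowering HBsAg. That doesn't promise your motif will do anything. The matched PEI baseline is only worth a try, since its ability to uncover a real effect on top of the background isn't established. Switch carriers, and start pathway work once the CpG strand outperforms its control.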